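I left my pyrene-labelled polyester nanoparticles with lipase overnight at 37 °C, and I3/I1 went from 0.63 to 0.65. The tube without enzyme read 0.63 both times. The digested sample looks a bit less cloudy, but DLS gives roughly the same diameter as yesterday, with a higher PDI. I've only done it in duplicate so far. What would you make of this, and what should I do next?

I wouldn't count the ratio change as evidence of digestion yet, since a shift of 0.02 in duplicate could be noise. The direction is plausible, though. Your starting 0.63 is already about the value for pyrene in water, so don't expect the usual fall on leaving a hydrophobic core. In pyrene end-labelled poly(ester amide) particles, I3/I1 can start water-like, rise on hydrolysis and then partly fall back, so an overnight reading can miss a peak. Your polyester may behave differently. A small rise could also reflect pyrene associating with the lipase, or a changed background. Covalently attached pyrene often responds only weakly to polarity, so a flat ratio doesn't rule digestion out.

The loss of cloudiness is more interesting, and my best bet is partial digestion. If some particles disappear while others remain largely intact, DLS can report the same diameter because it is dominated by the large survivors. The main alternative is aggregation followed by settling, which also fits the higher PDI. Look for sediment, invert the tube gently and compare its absorbance at 500 nm with the control. If the cloudiness returns, suspect settling. Check yesterday's and today's derived DLS count rates too, since a fall at constant size suggests fewer particles in suspension.

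Next, run triplicates with active lipase, heat-inactivated lipase and no enzyme, plus an enzyme-only blank. Sample at 0, 0.5, 1, 2, 6, 10, 24 and 48 hours, mixing first, and record turbidity, count rate and the full spectrum at one temperature. The zero reading matters because an immediate ratio shift points to binding or background. At each time, pellet the particles and measure pyrene in the supernatant. Rising soluble fluorescence and falling scattering with active enzyme alone would be good evidence, although hydrophobic fragments can stay with the pellet. An aliquot hydrolysed in NaOH and then neutralised will show what complete digestion does to your signals, including which way the ratio moves for your polymer.

If the particles are clumping, try lower ionic strength or less enzyme. If nothing changes, check the lipase with p-nitrophenyl butyrate, then try five to ten times more, or another enzyme, such as proteinase K for PLA. To confirm chain cleavage, measure released acid or run GPC on the whole freeze-dried digest and its control.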